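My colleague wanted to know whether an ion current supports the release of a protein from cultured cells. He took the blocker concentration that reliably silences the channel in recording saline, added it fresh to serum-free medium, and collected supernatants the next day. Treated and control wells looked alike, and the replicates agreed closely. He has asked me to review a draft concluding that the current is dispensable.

Borrowing the saline dose is routine, but it can leave the channel largely unblocked, because even serum-free medium can weaken a drug within minutes. His result is inconclusive for now. He should incubate that dose and others up to several tens of times higher in his medium, both for 15 minutes and overnight with cells. He should then test them under voltage clamp against drug-free medium, calculating block as 100 × (1 − treated current / control current). Unchanged secretion supports his conclusion only at a dose that still blocks strongly after the full incubation.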